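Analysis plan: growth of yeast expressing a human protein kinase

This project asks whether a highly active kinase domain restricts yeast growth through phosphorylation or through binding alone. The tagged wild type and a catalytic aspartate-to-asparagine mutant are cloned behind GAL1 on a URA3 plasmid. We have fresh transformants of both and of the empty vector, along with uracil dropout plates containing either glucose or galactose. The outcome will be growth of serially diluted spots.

Both sugars will count as expression conditions, with glucose as the low dose and galactose as the high dose. Repressed GAL1 may supply enough of a potent enzyme to inhibit growth, while induction may make a slightly active mutant inhibitory too. Scoring galactose alone could therefore hide a real dependence on catalysis.

**Procedure**

1. Record whether wild-type transformants are unusually few or small.
2. Grow three independent transformants per construct in selective glucose medium. Avoid raffinose, which lifts repression and can favor suppressors.
3. Adjust to an OD600 of 1.0, prepare fivefold dilutions and spot 4 µL on both media. Photograph after three to five days at 30°C.
4. Score each row's last growing dilution against the vector on that plate. Report a separation of k steps as about 5^k-fold.
5. Evaluate wild type against mutant on glucose, and then on galactose. Loading will be judged from density readings and agreement among transformants. No plate will be rejected merely for a weak wild-type row on glucose.

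**Decision rules**

- Inhibition of wild type alone on glucose will support catalytic dependence, even if neither kinase strain grows on galactose.
- Normal growth of both on glucose will move the comparison to galactose.
- Growth of both on glucose with failure of both on galactose will be called inconclusive and followed up with a titratable promoter.
- Failure of both on glucose will prompt a lower copy number or weaker promoter.

**Verification**

We will blot for the mutant after a short induction, since an absent protein would also permit growth. If it inhibits on galactose, we will add a second active-site substitution. Recovery at comparable protein levels would implicate residual phosphorylation. Until then, noncatalytic effects of overexpression remain possible. The precedent for this pattern is narrow and comes from Rho-modifying glycosyltransferases, so our kinase may behave conventionally, and both plates will be reported.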